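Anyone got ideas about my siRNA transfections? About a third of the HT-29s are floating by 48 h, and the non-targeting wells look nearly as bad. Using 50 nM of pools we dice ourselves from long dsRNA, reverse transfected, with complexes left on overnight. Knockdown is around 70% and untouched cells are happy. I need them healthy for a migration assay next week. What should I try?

My best bet is leftover long dsRNA in your diced pools. Even traces can trigger PKR, interferon and death, which would explain the control toxicity if that pool is diced too.

- Clean up the pools first. Run them on a 15% native polyacrylamide gel and purify the 21 to 23 bp band, leaving behind anything over 30 bp.
- The dose may also be too high. Try 5, 10 and 20 nM, since knockdown often holds up.
- Lipid toxicity is the other likely cause. Halve the reagent, change the medium after 6 to 8 hours once cells have attached, and avoid antibiotics and sparse seeding.

One plate this week should separate these. Compare untreated cells, lipid alone, a synthetic non-targeting siRNA, and your control pool before and after purification, with the RNAs at 10 and 50 nM. Measure IFIT1 by qPCR at 24 hours and count floaters at 48. IFIT1 induction that disappears with purification implicates long dsRNA, while death with lipid alone points to delivery.

Order synthetic siRNAs against your target today so you can fall back on them at 10 nM next week. Check that your final condition leaves IFIT1 near baseline, because interferon can alter migration even in cells that look healthy.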